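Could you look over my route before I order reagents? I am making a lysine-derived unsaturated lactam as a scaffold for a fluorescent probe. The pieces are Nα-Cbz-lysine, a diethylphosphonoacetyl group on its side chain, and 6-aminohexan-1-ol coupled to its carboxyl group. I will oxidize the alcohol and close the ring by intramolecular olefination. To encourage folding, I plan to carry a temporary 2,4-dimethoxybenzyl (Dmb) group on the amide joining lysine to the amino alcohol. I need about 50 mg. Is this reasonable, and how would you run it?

Your amino alcohol puts five methylene groups between the amide nitrogen and the future aldehyde. That spacing matters. In 12-membered lactams made from α-amido aldehydes, Dmb on the central amide can stop closure, probably by crowding the carbonyl, and it belongs on the lysine ε-nitrogen instead. Your nitrogen is already remote from the aldehyde, so go ahead as planned.

1. Reductively aminate 2,4-dimethoxybenzaldehyde with the aminohexanol, using NaBH₃CN and acetic acid in methanol, and isolate the secondary amine.
2. Separately, acylate Nα-Cbz-lysine with diethylphosphonoacetyl imidazolide (2 equivalents) and Na₂CO₃ in aqueous dioxane.
3. Join the pieces with PyAOP and DIPEA. Secondary amines couple more slowly, so check that you have the amide and that the hydroxyl remains free.
4. Oxidize with Dess–Martin periodinane (1.2 equivalents) in dichloromethane for 90 minutes, then wash with thiosulfate and bicarbonate.
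5. Add the crude aldehyde over two hours to Zn(OTf)₂, TMEDA and triethylamine (2.2, 1.2 and 4 equivalents) in THF, finishing near 5 mM. Stir overnight at room temperature.
6. Look for a vinyl coupling near 15 Hz to confirm the E-alkene, and use mass spectrometry to tell monomer from dimer.
7. Remove Dmb and Cbz with 9:1 TFA/thioanisole at 50 °C for four hours, freeing the amine for your dye.

These conditions come from 12-membered rings, and yours has 16 members, so I cannot promise a yield. As with any new ring size, try a small batch first, alongside the other placement and an unsubstituted control, to see how much the group helps.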